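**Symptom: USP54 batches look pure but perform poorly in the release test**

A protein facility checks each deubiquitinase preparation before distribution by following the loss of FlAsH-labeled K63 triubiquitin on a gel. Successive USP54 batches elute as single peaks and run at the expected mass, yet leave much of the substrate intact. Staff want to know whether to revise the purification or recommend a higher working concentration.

**Likely cause:** The test itself may be suppressing activity, because FlAsH impairs USP54. Recommending more enzyme would pass this error on to users. The dye binds thiols, and USP54 has a catalytic cysteine and three zinc sites, but that explanation is unproven. Bound dye has not been ruled out, so further desalting may achieve nothing.

**Diagnosis:** Before discarding a batch, give 300 nM enzyme 3 µM unlabeled trimer in room-temperature PBS containing 5 mM DTT. Run the current substrate in parallel, sample from 1 to 60 minutes, and visualize both with Coomassie. Faster loss of unlabeled trimer implicates the test substrate. If both persist, investigate the protein too.

**Remedy:** Move USP54 testing to TAMRA chains.

1. Produce an acceptor ubiquitin in which a short extension with one cysteine replaces the last glycine.
2. React it in tenfold excess with 180 µM K63 diubiquitin, using E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C, until no dimer remains. Recover the triubiquitin by cation exchange.
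3. Label for one hour at room temperature, using 1.1 equivalents of TAMRA–maleimide in PBS supplemented with 1 mM TCEP.
4. End the reaction with 5 mM DTT, dialyze, and finish on a size-exclusion column.
5. Fix the test's enzyme concentration with unlabeled chains, and require the new substrate to match their digestion by Coomassie. Trace any shortfall by testing dye-free tagged chains and, separately, unlabeled chains with added dye.
6. Retest each batch on 4–12% Bis-Tris gels, recording fluorescence before staining. Obtain an apparent rate by fitting the intact fraction to exp(−k_obs·t).

**Existing records:** Mark earlier USP54 values as unreliable, since there is no established factor for rescaling them. Keep FlAsH for other deubiquitinases only after checking each against unlabeled chains.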